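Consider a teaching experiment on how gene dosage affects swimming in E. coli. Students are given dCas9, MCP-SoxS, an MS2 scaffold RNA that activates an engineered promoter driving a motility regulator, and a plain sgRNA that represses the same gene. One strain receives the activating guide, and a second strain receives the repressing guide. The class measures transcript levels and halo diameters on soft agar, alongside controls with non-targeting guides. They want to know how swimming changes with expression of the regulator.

This experiment can be analysed by the usual comparison with controls. For each strain, divide the regulator's transcript level by that of its non-targeting control, using a control guide with the same scaffold. Do likewise for halo diameter, and plot relative swimming against relative expression across independent cultures. Check growth rates as well, because slower growth can shrink a halo.

Mixing guide types calls for more care when both are expressed inside one cell. A plain sgRNA can then apparently take most of the dCas9 away from a scaffold RNA, weakening activation even without binding DNA. The remedy is to give both guides the MS2 scaffold and direct the repressing one downstream of the promoter. The effect has not been seen consistently across laboratories, so anyone building such a strain should test whether inducing a targetless sgRNA lowers activation.

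Here, however, each strain carries only one guide. The two RNAs never meet the same pool of dCas9, and neither can displace the other. The students should keep the plain sgRNA and interpret each strain's response directly.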